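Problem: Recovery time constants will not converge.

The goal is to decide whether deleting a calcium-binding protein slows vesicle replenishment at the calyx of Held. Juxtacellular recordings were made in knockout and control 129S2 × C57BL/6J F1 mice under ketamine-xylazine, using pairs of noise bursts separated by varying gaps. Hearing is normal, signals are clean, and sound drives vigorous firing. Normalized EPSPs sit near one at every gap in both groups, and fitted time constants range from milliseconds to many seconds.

Likely cause: There is too little sound-evoked depression to recover from. These hybrids fire spontaneously at roughly 60 Hz, which probably keeps their synapses depressed between sounds. An exponential with almost no amplitude fits nearly any time constant, so neither constraining the fit nor pooling more such cells will settle the replenishment question.

Confirm it: Calculate each cell's late-burst strength relative to baseline and plot it against spontaneous rate. Depletion predicts a ratio near (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate), where f is fractional depletion per spike and τ is the recovery time constant. Look for ratios closest to one in the busiest cells.

Remedy:

1. Move the experiment to pure C57BL/6J littermates, whose spontaneous rates are less than half as high. This is the most important change. Use them at 30–60 days and check auditory brainstem responses.
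2. Plan around neurons firing below 20 Hz. Only a third to a half will qualify.
3. Present a 400 ms broadband burst at 80 dB SPL, followed by a second after 40–1280 ms, in sweeps lasting 4 s.
4. Use the EPSP's maximum rate of rise as strength. Before fitting anything, verify that quiet controls drop to about 60% of baseline in the first burst's last 50 ms.
5. Fit normalized strength at the second burst's onset to R(t) = 1 − (1 − R0) × exp(−t/T), where t is the gap and R0 is the depressed level. Expect T near 200 ms in controls.
6. Compare genotypes separately on either side of 20 Hz, and check that spontaneous and evoked rates are similar. Faster background firing alone can resemble protection from depression.

Limits: Treat the existing fits as inconclusive about replenishment. The hybrid recordings can still serve for studying transmission failures and recovery from action potential depression. The strain advice has a narrow evidence base, so test a few C57BL/6J controls before rebuilding the colony.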